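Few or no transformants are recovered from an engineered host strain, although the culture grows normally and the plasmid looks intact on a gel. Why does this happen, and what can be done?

Most often the cells are poorly competent or the host is destroying the incoming DNA. Normal growth says little about either, and a gel does not reveal methylation or whether a plasmid can replicate. The quickest diagnosis is to transform your plasmid and a known good empty vector into both the engineered strain and its parent, plating with and without selection.

If both plasmids fail only in the engineered strain, suspect its competence, particularly after envelope changes. Make fresh cells at an OD600 of about 0.4 to 0.6, wash thoroughly and electroporate desalted DNA. For E. coli, start with 1 to 10 ng at 1.8 kV in a 1 mm cuvette, followed by an hour in SOC. Also check for a leftover editing plasmid with an incompatible origin, and cure it.

If both strains fail, check the protocol, antibiotic and concentration, then consider restriction, especially outside laboratory E. coli. Re-isolate plasmid from a rare transformant and transform it back. A large improvement points to restriction, provided the plasmid has not mutated. Use DNA from a dam/dcm-negative strain for hosts that attack methylated DNA, or from a strain expressing the host's methyltransferases for those that attack unprotected sites. If restriction persists after deleting a whole restriction-modification locus, one possibility is that losing the methyltransferase derepressed a methylation-dependent nuclease, so try unmethylated DNA or delete only the endonuclease from the parent.

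If only your construct fails, suspect a toxic insert or, if the backbones differ, an unsuitable origin. Repress expression, lower the copy number or grow at 25 to 30 degrees C for toxicity. R6K origins need pir, and temperature-sensitive origins need a permissive temperature during recovery as well as on plates. Whole-plasmid sequencing will catch defects that a gel misses.

If these fixes fail, conjugation is the best fallback for a delivery problem, and single-copy integration for a maintenance problem. When you need just one clone, pellet and plate the entire recovery and incubate an extra day, then verify the insert, since rare survivors are often mutants.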